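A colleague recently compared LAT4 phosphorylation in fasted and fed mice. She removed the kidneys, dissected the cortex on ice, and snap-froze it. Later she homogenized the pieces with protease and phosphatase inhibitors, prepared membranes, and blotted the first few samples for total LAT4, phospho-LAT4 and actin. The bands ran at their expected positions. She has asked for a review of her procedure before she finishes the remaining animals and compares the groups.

Quick collection and freezing can fail for LAT4 when the sample is scraped small intestinal mucosa. The blade probably tears cells while working mucus and digestive enzymes into them, and the transporter may be degraded beyond use. The remedy there is to wash the gut well and free intact villi with cold EDTA before disrupting any cells.

Her tissue is kidney cortex. It is not bathed in pancreatic enzymes or intestinal contents, and it has no villi to release. Cold handling and inhibitors are the normal protection against its own proteases. Her procedure is appropriate, and she should finish the set in the same way.

1. Keep each piece frozen until it enters ice-cold homogenization buffer with fresh protease and phosphatase inhibitors. Process fasted and fed samples side by side.
2. Homogenize on ice, using the same buffer and settings as for the first samples.
3. Centrifuge at 2,000 × g for 15 minutes at 4°C to remove nuclei and unbroken material.
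4. Spin the supernatant at roughly 100,000 × g for one hour. Resuspend the membrane pellet, measure its protein concentration, and freeze aliquots at −80°C.
5. Let 15 µg of each sample stand in reducing Laemmli buffer for 20 minutes at room temperature. Include both groups on every gel.
6. Probe for phosphorylated and total LAT4, with actin on each blot, and use exposures that do not saturate.
7. Calculate (phospho-LAT4/actin)/(total LAT4/actin) for each animal, and compare those values between groups.

She should also report total LAT4 relative to actin, so that readers can tell a change in abundance from a change in phosphorylation. Nothing in her account calls for new animals or an additional isolation step.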